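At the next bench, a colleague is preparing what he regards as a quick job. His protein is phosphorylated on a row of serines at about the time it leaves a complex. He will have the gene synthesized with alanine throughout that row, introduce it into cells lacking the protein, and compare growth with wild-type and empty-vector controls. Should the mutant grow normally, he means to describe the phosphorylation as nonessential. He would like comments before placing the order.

Phenotypes of phosphosite mutants do not have to worsen as more sites are removed. In the yeast ribosome assembly factor Ltv1, a half-substituted cluster impairs growth, release and rRNA processing, and a fully substituted cluster leaves all three normal. How widely this extends to other proteins is unsettled, so normal growth of his single construct should be considered inconclusive. His controls would show that the assay works, but neither would expose this kind of masking.

The main revision is to the order itself. He should add at least three genes with different, overlapping subsets of the serines changed to alanine. One subset is too few, because the effect depends on which positions are chosen. All should be tested together with the full mutant and his two controls, under the same promoter and growth conditions.

Next, he should measure departure from the complex as well as growth. He can separate bound from free protein on a sucrose gradient, immunoblot the fractions and compare the bound share across the panel. If the complex processes a substrate, he should also look for a build-up of precursor.

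He should then remake the most defective subset, if there is one, with glutamates. These are imperfect stand-ins for phosphoserine, but improved growth would support the idea that the missing charge causes the defect.

Finally, a healthy full mutant beside a sick partial one might mean that the extra alanines let the protein leave without being phosphorylated. Where loss of the kinase is lethal and deleting his protein rescues it, he can test this by withdrawing the kinase gene from cells carrying wild type, full mutant or empty vector. Bypass is supported if only the latter two survive, and disfavoured if only the empty-vector cells do.

I recommend expanding the order to four mutant genes and writing the conclusion from the complete panel.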